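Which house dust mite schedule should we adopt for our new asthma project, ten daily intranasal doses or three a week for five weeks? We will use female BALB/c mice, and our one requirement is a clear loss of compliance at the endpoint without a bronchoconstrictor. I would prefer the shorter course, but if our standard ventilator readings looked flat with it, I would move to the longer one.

Either schedule works if you measure from degassed lungs. Those full-range pressure–volume loops show roughly a one-third compliance loss, whereas partial loops show little and oscillometry stays near normal on both schedules. Flat standard readings could therefore make you reject a usable course.

Measure one day after the short course, or three days after the long one. After all other mechanics, perform terminal degassing by oxygen absorption under deep anesthesia, ramp to 40 cmH₂O, then deflate to −10 cmH₂O. Take the ten-day schedule, with full-range compliance as your primary outcome and the limit of your claim.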